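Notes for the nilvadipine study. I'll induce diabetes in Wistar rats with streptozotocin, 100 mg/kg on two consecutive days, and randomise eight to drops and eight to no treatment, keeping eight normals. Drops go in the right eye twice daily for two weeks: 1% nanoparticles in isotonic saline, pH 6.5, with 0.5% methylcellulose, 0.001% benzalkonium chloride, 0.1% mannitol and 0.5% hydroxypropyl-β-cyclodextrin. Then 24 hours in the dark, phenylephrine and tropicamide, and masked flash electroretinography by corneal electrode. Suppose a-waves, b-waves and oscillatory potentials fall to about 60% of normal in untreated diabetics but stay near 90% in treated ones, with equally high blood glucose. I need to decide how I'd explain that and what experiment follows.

Corneal electroretinography assumes comparable electrical contact, clear optics and equally dilated pupils, so I first ask whether a diabetic eye given 28 drops still qualifies. The untreated group gets no vehicle, and preservative or lubrication could alter the corneal surface. But going from 60% to 90% of normal requires a 50% amplitude increase. Benzalkonium chloride at 0.001% is well below usual preservative strengths, the other additives are mild at these levels, and the recording electrode is wetted anyway. A vehicle effect that large seems unlikely. Dense cataract is also unlikely this early, and pupil size is easily checked.

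Next I wonder whether I'm measuring preservation or a temporary drug effect. Nilvadipine is a vasodilating calcium-channel blocker, so better perfusion at recording could raise all three components without any lasting protection. That is plausible, especially if dosing continues during dark adaptation, and it limits the mechanism I can claim.

The induction dose worries me more on practical grounds. Two doses of 100 mg/kg resemble a mouse regimen, whereas Wistar rats usually become diabetic after a single dose of roughly 50 to 65 mg/kg. Severe illness and deaths are a real possibility. Randomising after induction protects the comparison, but I would review the dose with the veterinarian and track weight, hydration and losses.

Given the supposed result, my explanation would be that nilvadipine preserves outer and inner retinal function without lowering glucose, most plausibly through improved ocular perfusion, with reduced neuronal calcium loading as an alternative. Next I would compare nanoparticles with matched vehicle in diabetic rats, measuring retinal drug levels, ocular blood flow, blood pressure and electroretinograms in both eyes, with a single-dose arm, a washout and histology. I expect vehicle-treated rats to remain near 60%. Benefit confined mainly to the right eye would support local delivery, and persistence after washout would support true protection.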